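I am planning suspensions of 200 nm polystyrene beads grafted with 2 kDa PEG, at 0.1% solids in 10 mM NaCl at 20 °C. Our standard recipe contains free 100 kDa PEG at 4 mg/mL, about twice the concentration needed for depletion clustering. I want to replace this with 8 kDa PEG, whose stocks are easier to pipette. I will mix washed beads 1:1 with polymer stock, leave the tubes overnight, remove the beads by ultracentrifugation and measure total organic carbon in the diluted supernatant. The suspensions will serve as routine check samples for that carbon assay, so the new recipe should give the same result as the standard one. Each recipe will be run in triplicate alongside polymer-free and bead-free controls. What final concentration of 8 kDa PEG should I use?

The number these tubes have to reproduce is dissolved carbon after the beads are gone. Both polymers have the same repeat unit and are about 54.5% carbon by mass, with end groups changing that by only about two parts in a thousand at 8 kDa. The standard 4 mg/mL therefore supplies roughly 2.2 mg of carbon per mL before dilution, and so would the same mass of the shorter chain.

Shorter chains give a shorter depletion range, and I would need considerably more polymer to keep the beads clustering. But clustering is just something the old recipe happens to do. It only matters here if it changes what ends up in the supernatant, and raising the PEG to preserve it would raise the carbon reading in proportion.

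Could I have been relying on clusters to get the beads out? They carry about 0.9 mg of carbon per mL, so poor removal would show. Polystyrene is only about 5% denser than water, but a single 200 nm bead should still sediment at around a thousand Svedbergs, covering several centimetres in ten minutes or so at 100,000 g. This little PEG barely changes the liquid's density, and the shorter chain makes it less viscous. Single beads should pellet comfortably, and my polymer-free controls already test that case. Free PEG of either size sediments at least several hundred times more slowly, so a spin suited to the beads should leave it in solution.

Nor do I expect the beads to remove different amounts of the two polymers. At 0.1% solids they offer about 0.03 square metres per mL, so even a generous milligram adsorbed per square metre would take less than 1% of the PEG, and the grafted layer should discourage that. The pellet is too small to trap much liquid. Any shed graft should be similar in both recipes, and the bead-free controls will show whether the analyser oxidises both chain lengths equally.

I am confident that equal mass will give the same result within ordinary assay scatter, even though the new suspensions will probably stay dispersed. I will use 8 kDa PEG at a final 4 mg/mL, mixing an 8 mg/mL stock 1:1 with beads at 0.2% solids, both in 10 mM NaCl, and run the comparison as planned.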